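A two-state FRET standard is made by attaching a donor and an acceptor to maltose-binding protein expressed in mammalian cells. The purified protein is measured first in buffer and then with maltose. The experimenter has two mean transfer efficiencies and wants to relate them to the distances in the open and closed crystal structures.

Suppose a fraction f retains a host ligand and stays closed. The remainder binds maltose with occupancy θ = [L]/(Kd + [L]), so the observed change is

ΔE = (1 − f)θ(E_closed − E_open).

As f approaches one, both samples read closed. Maltose's micromolar Kd places no limit on f, which can apparently remain high after washing and ion exchange. Reduce f by weakening the pocket with W340A. Because Kd then becomes about 280 µM, use 10 mM maltose to make θ = 0.97. Carryover is inferred from limited evidence, so confirm a saturable ΔE near the predicted size.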